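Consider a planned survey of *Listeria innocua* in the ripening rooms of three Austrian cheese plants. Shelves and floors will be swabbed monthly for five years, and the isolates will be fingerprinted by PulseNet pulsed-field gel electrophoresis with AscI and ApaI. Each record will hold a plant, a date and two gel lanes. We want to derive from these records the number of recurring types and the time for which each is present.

A type's apparent span in a plant is T = last detection date − first detection date, calculated from the records we retain.

Let a type have n isolates with good AscI patterns, and let p be the chance that one also yields an ApaI pattern. Requiring both profiles retains n × p isolates on average. If failures were rare and random, p would be near one for every type, and spans would shrink little.

Among Austrian dairy *L. innocua*, however, failure follows the AscI type, probably reflecting a property of the strain. ST1597 and most ST603 give no usable ApaI pattern. When p is zero, no records remain, however large n or T is. These strains include abundant types that recur for years, so where they dominate, the longest span can fall from over five years to about one. The procedure follows from this.

1. Estimate p for each AscI type and each run by tabulating ApaI failures.
2. Test whether low values survive a new preparation. Digest fresh, well-washed plugs of a few failing isolates with each enzyme, beside a control that ApaI cuts. Use 50 U for 4 h, at 37 °C for AscI and 30 °C for ApaI.
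3. If the control fails, correct the procedure and repeat. If the isolates now cut, use fresh plugs and both enzymes.
4. If only those isolates fail ApaI again, first try typing the collection by AscI, recording them as "ApaI non-typeable". Different sequence types share that status, so it establishes no match.
5. Cluster by Dice similarity and UPGMA at 1.5% position tolerance, treating only indistinguishable patterns as identical.
6. Calculate T with and without those isolates. One usable persistence criterion is T ≥ 6 months, which repeated reintroduction can also satisfy.

We therefore assign two-enzyme pulsotypes where both digests work, and calculate persistence from every isolate with a good AscI pattern.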